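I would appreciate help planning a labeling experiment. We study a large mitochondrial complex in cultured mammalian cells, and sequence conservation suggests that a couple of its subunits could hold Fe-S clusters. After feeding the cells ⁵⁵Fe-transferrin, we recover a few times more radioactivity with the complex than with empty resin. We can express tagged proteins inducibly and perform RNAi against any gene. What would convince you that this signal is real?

I would want to see it disappear when you remove the subunits that hold the iron. Silencing a core assembly factor such as ISCU2 is tempting, but it causes mitochondrial iron accumulation, and probable aggregates can raise resin counts even when a genuine cluster is lost.

1. Tag a non-ligating subunit. Measure background with an unrelated mitochondrial protein bearing the same tag.
2. Silence the suspected ligating subunits, covering every cluster, alongside a control siRNA. Transfect on days zero and three, label from day three, induce the bait on day four, and harvest on day six.
3. Measure lysate ⁵⁵Fe per milligram of protein, and proceed only if it is similar across conditions.
4. Divide resin counts by input protein, and look for a fall toward background. Blot for bait and partners, since depletion can disrupt assembly.

That outcome supports specific iron binding, although cluster type needs structural or spectroscopic evidence. The evidence for this design is limited, and other labs' results are mixed. If you also want an ISCU2 condition, first test its effect on lysate iron and control-resin counts.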